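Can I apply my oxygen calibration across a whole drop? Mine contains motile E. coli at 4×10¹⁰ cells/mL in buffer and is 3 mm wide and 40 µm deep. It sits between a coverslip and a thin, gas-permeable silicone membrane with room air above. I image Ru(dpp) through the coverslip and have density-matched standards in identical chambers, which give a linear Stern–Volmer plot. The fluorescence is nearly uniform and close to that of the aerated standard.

Yes. Whole-drop conversion misleads when oxygen enters only at the rim and the centre becomes anoxic, so that cells sink and their scattering passes for quenching. Your membrane supplies air just 40 µm from the floor, while oxygen penetrates roughly 400 µm at this density. No anoxic core should form, however wide the drop. Subtract background and apply c/c_sat = (F₀/F − 1)/(F₀ − 1) everywhere, where F and F₀ are the sample and anoxic intensities divided by the aerated one. Your even signal indicates a well-oxygenated drop.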